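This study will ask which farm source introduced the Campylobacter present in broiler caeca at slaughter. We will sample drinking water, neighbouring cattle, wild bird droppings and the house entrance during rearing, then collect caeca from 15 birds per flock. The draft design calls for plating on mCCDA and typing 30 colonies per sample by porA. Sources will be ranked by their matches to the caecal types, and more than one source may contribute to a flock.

Caecal composition will be estimated by deep sequencing the porA short variable region directly from caecal DNA. Thirty picks often miss abundant types in mixed caeca, and a type found in every pick can hold only a fifth of direct reads. Matching colonies alone could therefore overlook the main source.

We will also plate each sample, retain isolates, and harvest and sequence all the growth. These sweeps will identify the types that grow, but will not supply abundance estimates. Chimeras, sequences with stop codons and variants with ten or fewer reads overall will be removed before comparison at equal depth.

Picks may perform differently for source materials. We will sequence those directly wherever DNA permits, and compare picks, sweeps and direct reads on about five samples of each material. Misses will be assessed against (1 − p)^30, the chance of randomly missing a type at frequency p.

No source will be excluded on picks alone. We will rank candidate sources by their matches to all abundant types in the direct caecal reads.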